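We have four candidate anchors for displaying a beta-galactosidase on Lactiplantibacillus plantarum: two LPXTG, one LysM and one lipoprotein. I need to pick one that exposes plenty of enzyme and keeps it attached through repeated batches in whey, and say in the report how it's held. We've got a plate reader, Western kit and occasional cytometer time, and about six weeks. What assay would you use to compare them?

I'd measure activity on washed whole cells through five to ten whey batches, backed by one cytometry session to confirm exposure. Pick the anchor with the most surface activity remaining at the end.

Use three independent cultures each, at your process temperature and pH. After every batch, assay cells and supernatant with about 10 mM ONPG in phosphate buffer at pH 6.5, without detergent. Stop with sodium carbonate, spin, read at 420 nm and normalise to cell density.

ONPG also reaches intracellular enzyme, and L. plantarum often has its own beta-galactosidase, so include empty-vector and cytoplasmic-expression controls. For cytometry, stain fresh and recycled cells with an antibody to the enzyme or a shared tag, excluding propidium iodide-positive cells.

To show how it's held, blot these fractions:

- LysM fusions should largely come off in 5 M LiCl or 8 M urea, indicating noncovalent binding.
- Lipoprotein fusions should follow the membranes and dissolve in detergent.
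- LPXTG fusions should stay with walls boiled in 4% SDS until mutanolysin releases them, supporting covalent attachment. Don't skip the boil, since milder washes can leave noncovalently bound protein that mutanolysin also frees. Report this as "consistent with sortase-mediated anchoring", or as motif-dependent anchoring if mutating LPXTG shifts the fusion into the medium or washes.

Allow one week for setup, two for cycling and one for blots, leaving two spare. Confirm the winner by measuring lactose hydrolysis in whey against the empty-vector strain, using a lactose kit because live cells consume the released glucose.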